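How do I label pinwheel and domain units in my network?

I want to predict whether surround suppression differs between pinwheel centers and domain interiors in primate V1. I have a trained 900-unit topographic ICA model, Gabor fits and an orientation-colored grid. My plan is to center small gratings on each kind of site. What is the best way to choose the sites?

Best answer: First check that those sites exist in the image, where your gratings will go. Topographic ICA keeps retinotopy only over short grid distances, so unrelated domains overlap visually and their orientations usually end up intermixed.

Redraw the well-fitted units at their receptive-field centers, keeping the orientation colors and applying no smoothing. Test whether nearby units agree in orientation more than they do when you permute orientations across those positions. If they don't, the grid's pinwheels cannot stand in for cortical ones, and your prediction needs a model with smooth global retinotopy.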